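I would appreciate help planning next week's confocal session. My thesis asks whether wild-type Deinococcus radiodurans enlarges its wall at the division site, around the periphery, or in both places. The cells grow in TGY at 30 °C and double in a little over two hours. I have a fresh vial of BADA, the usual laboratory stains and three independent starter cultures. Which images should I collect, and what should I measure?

Most people would pulse with BADA and call the brightest region the growth zone. Here that would wrongly dismiss the septum, which grows yet remains essentially unlabeled after a 30-minute pulse. Use that contrast to track the two regions.

1. Stain exponential cells with about 30 µM BADA for 15 minutes, then include 15 µM Nile Red for another 15 and wash.
2. Image a sample immediately. Verify green outer walls and red-only septa in separate channels, since this pattern has had little testing.
3. Incubate the rest for one measured doubling and image a fresh sample. Two-laser time-lapse imaging can halt growth.
4. At each time, select 40–50 newly separated, symmetric pairs without septal ingrowth across your cultures.
5. Measure one starting cell's green wall and red-only septum. Afterward, measure green and red-only stretches around a daughter pair's exterior, leaving out the new septum.

Compare each length between times by Mann–Whitney test. More green means peripheral expansion, and more red-only means septum-derived expansion. Expect both, provided doubling is normal and BADA remains where it was incorporated.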